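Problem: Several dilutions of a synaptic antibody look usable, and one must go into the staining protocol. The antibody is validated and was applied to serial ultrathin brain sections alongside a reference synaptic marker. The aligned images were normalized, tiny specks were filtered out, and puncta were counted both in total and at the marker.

Solution: Divide marker-associated puncta by imaged volume, and choose a dilution that preserves this synapse density. Do not rely on a peak in synaptic fraction, which is marker-associated puncta divided by all the antibody's puncta. With this processing, synaptic and nonsynaptic puncta disappear together, so the fraction stays roughly flat over a hundredfold dilution while density drops about two- to eightfold. Use the fraction mainly to compare different antibodies against one target. Evidence for this pattern is limited, so plot both measures against dilution to check your own stain.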